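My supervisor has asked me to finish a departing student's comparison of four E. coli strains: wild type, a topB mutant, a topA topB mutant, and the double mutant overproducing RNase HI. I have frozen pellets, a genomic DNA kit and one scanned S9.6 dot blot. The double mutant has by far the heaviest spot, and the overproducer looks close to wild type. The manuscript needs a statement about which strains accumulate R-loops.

A spot like this forms when the antibody binds whatever it recognizes in the column eluate. That includes hybrids, but also double-stranded RNA, for which its affinity is only about five to six times lower. The kit's RNase A mainly attacks single-stranded RNA and can leave plenty of folded material behind.

I'm tempted to trust the overproducer, but the contaminant can also peak in the mutant and fade on rescue. The suggested reason is that R-loops lead to truncated rRNA fragments. That origin is unproven and the size of the effect is poorly established, so I must measure it here. Above all, every strain needs its own pair of digests.

1. I'll extract all the pellets identically, with half the usual RNase A, since it can damage hybrids too.
2. From each prep I'll set up three tubes of about 300 ng in RNase III buffer.
3. Tube A gets about 2 units of RNase III, which cuts double-stranded RNA. Tube B gets the same plus RNase H. Tube C gets no enzyme.
4. I'll incubate them for three hours at 37°C, extract with phenol/chloroform and precipitate with ethanol.
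5. I'll spot half of each on a single membrane and probe with S9.6.
6. For each strain I'll calculate hybrid = A − B. The difference C − A tells me what double-stranded RNA contributed. I won't subtract wild type as a common baseline, because each strain carries its own contamination.

B should be close to blank. If it isn't, I'll repeat with more enzyme or time, and whatever remains won't count as hybrid.

A large drop from C to A wouldn't mean that hybrids are absent, since both can accumulate together. If A − B is high in the double mutant and low in the overproducer, the rescue becomes real support. I'll describe the comparison as semiquantitative and limited to hybrids that survive extraction. Even an empty spot leaves room for rare or short-lived R-loops.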